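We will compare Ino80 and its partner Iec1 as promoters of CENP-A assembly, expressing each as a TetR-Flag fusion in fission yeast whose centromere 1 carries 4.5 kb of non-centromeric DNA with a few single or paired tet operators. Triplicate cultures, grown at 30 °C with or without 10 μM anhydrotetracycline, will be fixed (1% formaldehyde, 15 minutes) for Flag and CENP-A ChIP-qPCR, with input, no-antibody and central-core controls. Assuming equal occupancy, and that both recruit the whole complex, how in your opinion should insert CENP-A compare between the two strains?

Your insert sits within a working centromere, so there is a nearby supply of CENP-A and its loading machinery. Tethered Ino80 complex should encourage turnover of H3 nucleosomes and give CENP-A more chances to replace them. Ino80 supplies the ATPase, but if Iec1 brings the whole complex at equal occupancy, both fusions deliver the same motor to the same sites.

I did consider whether a bound TetR fusion could disturb nucleosomes enough to admit CENP-A without any remodelling. To dominate your result, that obstruction would have to alter chromatin over much of 4.5 kb, roughly 25 to 30 nucleosomes. A dense array might do so, but a few single or paired operators of about 19 bp each cover very little of the insert, so the effect should be small and local. Anhydrotetracycline removes both binding and recruitment, so formally separating them would take TetR-Flag alone, which I would expect to stay near baseline.

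Anchoring the catalytic subunit directly could also constrain it more than anchoring a partner. However, a terminal fusion need not obstruct the internal motor domain, and either anchor leaves neighbouring nucleosomes within reach. Nothing here suggests a large penalty.

I would therefore expect broadly similar insert CENP-A in the two strains, with both higher without anhydrotetracycline than in cultures grown with it, and little change at the native central core. Ino80 should gain no particular advantage from being the catalytic subunit.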